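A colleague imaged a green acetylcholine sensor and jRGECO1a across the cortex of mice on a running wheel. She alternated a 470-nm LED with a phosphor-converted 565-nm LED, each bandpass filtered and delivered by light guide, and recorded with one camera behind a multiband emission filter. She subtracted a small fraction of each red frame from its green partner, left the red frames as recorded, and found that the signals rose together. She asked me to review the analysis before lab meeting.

The red frames need checking first. This kind of 565-nm LED also emits near 425 nm, which can slip through its bandpass and excite the acetylcholine sensor. The multiband filter passes the resulting green fluorescence, potentially inflating her correlation and compromising her subtraction.

She should add a 450-nm longpass to the 565-nm excitation path. Because the leak's size is not established, she should image a green-only mouse with and without it. If those frames dim beyond ordinary transmission loss, she should repeat the affected recordings with the longpass installed.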